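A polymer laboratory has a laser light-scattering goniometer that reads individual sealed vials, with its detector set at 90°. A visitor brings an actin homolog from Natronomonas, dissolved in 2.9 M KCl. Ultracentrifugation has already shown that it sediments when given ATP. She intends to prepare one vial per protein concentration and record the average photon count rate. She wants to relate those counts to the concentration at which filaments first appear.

The procedure follows from what the detector counts.

1. Begin with mass balance. Below the critical concentration Cc, essentially all protein is unassembled. Above it, the free pool stays near Cc. At total concentration C, polymer is therefore P = max(0, C − Cc).

2. Convert polymer to light. If each unit of polymer adds m counts to a roughly constant background b, then I = b + m·max(0, C − Cc).

3. Ask when Cc is recoverable. The bend is visible only if mP clearly exceeds the noise. When m is tiny, I ≈ b whatever Cc may be.

4. Note that sedimentation does not guarantee a large m. A hard spin can collect small assemblies that scatter weakly. A haloarchaeal actin can thus pellet while every vial reads like buffer.

5. Increase m. Bundles scatter more per subunit than separate filaments, and crowding promotes bundling. This is the likely, though untested, reason PEG helps. Prepare the highest concentration with and without 17.6% PEG 8000, and initiate with 3 mM MgATP. Keep PEG only if it is needed.

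6. Make sure the extra counts mean assembly. Run ADP and protein-free vials, and adjust PEG until ATP alone gives a strong rise. Inspect for crystals, because PEG lowers KCl solubility.

7. Satisfy the steady state assumed in step 1. Incubate the series for three hours at 37 °C, including several vials below the expected bend, and recount some afterward. The time and PEG dose derive from a single protein, so verify both on this instrument.

8. Subtract blanks of matching PEG content and fit the equation in step 2.

9. Check whether raising m also moved Cc. Spin a PEG-free series at about 436,000 × g for 30 minutes. By step 1, pelleted versus total protein extrapolates to zero at Cc. Present both estimates as apparent, and draw no conclusions about cellular turnover from PEG-stabilized bundles.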